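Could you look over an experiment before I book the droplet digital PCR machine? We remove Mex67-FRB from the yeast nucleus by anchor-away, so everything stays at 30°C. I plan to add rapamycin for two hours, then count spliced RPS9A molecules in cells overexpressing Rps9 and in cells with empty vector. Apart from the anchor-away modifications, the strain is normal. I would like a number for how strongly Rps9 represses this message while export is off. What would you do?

Your empty-vector cells will also spend two hours with their mRNA trapped beside the nuclear exosome. Avoiding heat does not prevent that exposure. If decay takes the control down to a few positive droplets, you cannot resolve further repression.

Delete RRP6 in your anchor-away strain, and run both plasmids in the deletion and its parent, with and without rapamycin. Sample before treatment, then pilot empty vector at 15, 30, 60 and 120 minutes. Harvest as soon as old cytoplasmic RNA has largely gone, provided enough spliced RNA remains to measure a severalfold fall. The old fraction is about 2^(−t/h), for time t and half-life h.

Count spliced and unspliced RNA separately against suitably diluted SCR1. From normalised spliced counts S, calculate 1 − S(Rps9)/S(empty vector) under matched conditions, and compare it with pretreatment repression.

Applying this to anchor-away is an inference, and even reports with mex67-5 are mixed. Check that the deletion raises the blocked control, that Rps9 lowers it, and that in situ hybridisation confirms retention. A control that stays near background cannot show that repression is absent.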